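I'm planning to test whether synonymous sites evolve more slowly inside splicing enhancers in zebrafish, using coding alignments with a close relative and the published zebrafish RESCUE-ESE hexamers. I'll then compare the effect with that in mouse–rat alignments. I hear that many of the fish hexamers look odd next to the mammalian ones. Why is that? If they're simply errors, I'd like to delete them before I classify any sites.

Nobody has established why. The fish-specific hexamers are C-rich and A-poor, and the list favours amino acids that are avoided near zebrafish boundaries, despite those boundaries resembling mammalian ones. The motifs may be artefacts of an early assembly, or they may be real enhancers, perhaps for weak splice sites. Deleting them could erase a true difference, so keep them and run a common set in parallel. Your list decides which sites count as enhancer sites, and every rate you estimate depends on that.

1. Divide the fish hexamers into those shared with humans and the rest, and record A and C content for each part.
2. Trim internal exons to whole codons and halve them. Split leucine, arginine and serine into twofold and fourfold blocks to make 23 groups.
3. At both ends, find Spearman's correlation between each group's proportional usage and distance along codons 2 to 34.
4. For each list, count every group's codons in all frames. Convert the counts to (observed − expected) / standard deviation using random sets drawn at genomic codon frequencies.
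5. Rank-correlate these scores with the trends. Agreement shows as a clearly negative value. Include the human list against the fish trends, as it is the first common set to try and its performance there is not established.
6. Label fourfold degenerate sites as inside or outside a match, once with each species' own list and once with the common set.
7. Estimate divergence inside and outside matches, comparing sites with the same base, CpG context and similar distance from the boundary. This matters because the lists sample different bases, which mutate at different rates.
8. Calculate the inside-to-outside rate ratio for fish and rodents under both labellings, with intervals from resampling genes.

If the fish–rodent contrast holds under both, report it as robust to that choice. If it shrinks away or reverses, give both estimates and state that the difference in constraint is unresolved.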